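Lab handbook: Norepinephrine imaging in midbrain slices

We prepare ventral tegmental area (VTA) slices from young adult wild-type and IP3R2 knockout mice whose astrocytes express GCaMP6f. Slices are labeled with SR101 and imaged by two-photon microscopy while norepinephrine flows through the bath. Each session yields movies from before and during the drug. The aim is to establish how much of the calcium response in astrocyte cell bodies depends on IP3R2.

The usual approach is to count responders, expecting silent knockouts. However, about nine in ten knockout VTA somata may still respond, so counts can hide a large loss of signal.

1. Test wild types first with 10 μM norepinephrine in TTX for three minutes. Nearly all somata can respond, but labs disagree for unknown reasons, and even 40 μM may do nothing obvious. If yours are quiet, test hippocampal astrocytes as a positive control and postpone interpreting knockouts.
2. Select expressing, SR101-positive somata at 820 nm, where calcium does not affect GCaMP6f brightness. Record at 920 nm.
3. Calculate ΔF/F0 = (F − F0)/F0 using pre-drug F0, because sliding baselines can erase plateaus.
4. Analyze the minute after whole-field fluorescence exceeds its baseline mean by two standard deviations, because activity then fades.
5. Compare maximum amplitude, area under the curve and shape, since these carry the difference. Look for large wild-type oscillations and a sustained knockout rise about one third as high.

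The knockout evidence is thin, so verify this pattern in your own traces.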